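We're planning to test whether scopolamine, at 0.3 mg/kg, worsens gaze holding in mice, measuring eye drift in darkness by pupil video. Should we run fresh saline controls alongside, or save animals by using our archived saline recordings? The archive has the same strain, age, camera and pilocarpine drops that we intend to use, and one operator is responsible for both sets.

Differences between operators usually count against archived controls, but you have just one.

Reuse also requires that the old preparation survive the new treatment. It is unlikely to when the treatment blocks the receptor through which that preparation works.

Scopolamine does this to pilocarpine at the iris sphincter. With the archived recipe, treated pupils would stay too wide, and wandering estimates of their centres could be mistaken for poor gaze holding.

Run fresh controls, because your drops need to change. Keep the pilocarpine, but precede it by five minutes with brimonidine 0.2%/timolol 0.5%, which reduces the adrenergic drive opposing constriction. This reportedly preserves tracking, though you should pilot the dose under scopolamine, starting at 1–2 μL. Absorbed brimonidine can cause drowsiness, which the archive wouldn't control for, so give the identical pair of drops to the new saline group and the scopolamine group.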